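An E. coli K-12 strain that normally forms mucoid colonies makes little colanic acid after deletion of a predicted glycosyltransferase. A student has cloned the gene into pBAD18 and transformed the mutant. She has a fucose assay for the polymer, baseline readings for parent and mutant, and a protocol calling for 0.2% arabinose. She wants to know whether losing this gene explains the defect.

Most people would induce and look for recovery, which assumes that more enzyme never means less polymer. Consider how the reading arises.

Enzyme supply depends on plasmid copy number times expression per copy. The promoter leaks, so many copies may supply enough without arabinose. Induction adds far more, and excess can suppress production. A low reading therefore fits both the wrong gene and too much of the right one.

Two tests follow. First, assay uninduced cultures, where reproducible rescue establishes complementation. Second, induce the construct in the parent. It already has a working gene, so reduced output or growth against its empty-vector control makes failure at that dose uninformative.

Accordingly, split arabinose-free starters of all four strains into glucose-free medium with zero or 0.2% arabinose. Harvest at matching growth phases and divide polymer by density. At each dose, the deficit is empty-vector parent (W) minus empty-vector mutant (M), so the mutant carrying the gene (C) recovers 100 × (C − M)/(W − M) percent.

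Evidence for suppression is narrow, and other genes may need induction, so run both conditions.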